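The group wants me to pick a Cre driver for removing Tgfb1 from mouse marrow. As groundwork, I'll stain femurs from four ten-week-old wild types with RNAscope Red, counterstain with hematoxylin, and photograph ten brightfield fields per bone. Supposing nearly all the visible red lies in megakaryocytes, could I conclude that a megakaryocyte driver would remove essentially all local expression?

That inference treats every possible source as equally easy to see. When some are big and vivid, and others are small and buried in dark material, the visible ones get credit for the whole output. A large population of faint contributors can disappear altogether.

Marrow is that uneven. Megakaryocytes display their dots across a broad cytoplasm, while the small cells' dots are lost among close-set, hematoxylin-stained nuclei. I'd get this very picture even if most cells expressed Tgfb1. It would establish megakaryocytes as strong expressers, but we could spend a year breeding mice whose marrow still makes plenty of the transcript.

I can't call the other cells negative until I've used the red product's own fluorescence. I'll rephotograph each field through a TRITC/Cy3 filter, with a negative-probe section at matching settings to define background and a positive probe to confirm intact RNA. Then I'll tabulate percent positive separately from signal strength, remembering that amplified brightness is only a rough guide to abundance. If small cells carry dots above background, I'll tell the group to expect residual expression with a megakaryocyte driver.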